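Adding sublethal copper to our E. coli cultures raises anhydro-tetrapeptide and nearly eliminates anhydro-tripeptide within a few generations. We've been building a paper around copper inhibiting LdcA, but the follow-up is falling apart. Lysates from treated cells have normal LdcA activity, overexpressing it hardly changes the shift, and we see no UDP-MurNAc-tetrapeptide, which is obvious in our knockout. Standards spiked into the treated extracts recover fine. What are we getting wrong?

You probably have the wrong target. Your controls argue against LdcA, and copper is known to inhibit E. coli's periplasmic L,D-transpeptidases. These generate tripeptide stems in the wall, so blocking them should shift turnover products toward tetrapeptide.

Digest sacculi from treated and untreated cells, looking for fewer tripeptides, 3-3 crosslinks and Lpp-linked muropeptides. Use exponential cultures and remember that 3-3 crosslinks start low. Then test a strain lacking all six Ldts, which should mimic the shift and respond little further. Retitrate the copper, as the mutant may be more sensitive.

If the wall is unchanged, suspect impaired AmpG import keeping fragments away from LdcA. Compare periplasmic, cytoplasmic and medium fractions, with an ampG mutant as the control. I'd hold the LdcA claim and build the paper around whichever result survives.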